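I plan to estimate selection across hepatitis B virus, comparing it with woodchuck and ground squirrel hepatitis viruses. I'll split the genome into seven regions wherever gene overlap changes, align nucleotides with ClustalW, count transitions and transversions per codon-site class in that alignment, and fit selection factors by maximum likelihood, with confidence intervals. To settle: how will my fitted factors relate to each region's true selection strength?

Let's follow one nucleotide through the procedure. In the virus, it experiences selection through one or two reading frames. In our analysis, ClustalW assigns it a partner without knowing those frames, and from then on we treat that partner as its true relative. Is it still paired correctly when we count it?

In the polymerase active site or conserved parts of core, it almost certainly is, because similar neighbours anchor it. But human and rodent viruses differ at roughly a third of positions overall, and much more in the preS/polymerase spacer overlap, where lengths also differ. There, and in variable parts of X, many gap placements score almost equally. Our nucleotide may be paired with a stranger, creating a false substitution, often a transversion, or slid onto a chance match that erases a real one.

Would that happen often enough to matter? A few misplaced columns among hundreds would disappear into sampling error. In preS, however, we could plausibly mispair tens to over a hundred, rivalling the real changes at constrained sites. Mispairing blurs the contrast between site classes, which is exactly what our factors measure. If neutral rates are shared, some error also spreads to other regions. Our confidence intervals include none of this, because they assume the alignment is correct.

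So we should expect roughly correct factors in conserved regions, but systematically biased ones in divergent, gap-rich regions, with intervals that can exclude the truth. Mispairing will tend to make constraint look weaker, although chance matching and a distorted neutral rate can reverse that, so no single correction applies. We should sum over alignments with a statistical alignment model, or at least refit across alternative, protein-guided alignments and distrust regional differences that move.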